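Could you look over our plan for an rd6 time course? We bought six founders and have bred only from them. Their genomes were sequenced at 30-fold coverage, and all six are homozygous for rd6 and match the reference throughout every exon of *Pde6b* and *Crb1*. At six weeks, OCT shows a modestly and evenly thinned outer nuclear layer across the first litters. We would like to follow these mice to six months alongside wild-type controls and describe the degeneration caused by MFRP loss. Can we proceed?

Yes, go ahead. Purchased rd6 stock can mislead when its *Pde6b* status rests on an rd1 assay alone. That assay examines exon 7 and misses rd10 in exon 13, so unnoticed carriers can produce pups with no detectable outer nuclear layer by six weeks. Your sequencing already covers exon 13 in every founder, and no other animals have entered the colony. There is no rd10 allele for these litters to inherit, and a separate test would add nothing. The modest, even thinning is what you would expect from rd6.

Run the time course as usual. Use controls matched for age and genetic background, include both sexes, and draw animals from several litters. House the groups under the same lighting. Scan at fixed ages and at the same distances from the optic nerve head, with the person measuring the layers masked to genotype. Average the two eyes of each mouse, and compare thickness over time with a model that allows for repeated measurements and litter. You can report the difference as the rd6 phenotype.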